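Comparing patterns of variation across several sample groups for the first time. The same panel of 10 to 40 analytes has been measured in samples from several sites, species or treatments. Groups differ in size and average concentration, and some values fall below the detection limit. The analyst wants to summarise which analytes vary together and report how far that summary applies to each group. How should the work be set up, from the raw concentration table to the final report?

I'd run a PCA on log concentrations centred within each group, then check how well it describes each group separately. Centring stops differences in average concentration from masquerading as covariation.

Start with one row per sample, consistent units and analyte order, and flagged nondetects with their limits. Set aside analytes undetected in more than roughly 30% of any group. Half the detection limit is usually adequate below about 10% nondetects; above that, use censored-data imputation. Take logs, check outliers and batch effects, subtract group means and divide by pooled within-group SDs.

Choose the number of components by parallel analysis. If one group dominates numerically, average the groups' covariance matrices equally. Fit separate PCAs where numbers allow, ideally with at least 50 samples and five per analyte, and simply project smaller groups onto the shared components.

Compare loadings between groups using Tucker's congruence after Procrustes rotation, since similar-sized components can swap or mix. Around .95 indicates a close match, but even exactly shared components can fall short, because each PCA fits its own noise and rotation can leave shared and group-specific patterns mixed. Bootstrap for intervals, and use split halves within groups to gauge sampling noise.

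Before concluding that groups differ, standardise within each and fit them jointly (common and cluster-specific simultaneous component analysis). Constrain progressively more components to have identical loadings, and treat them as shared while little explained variance is lost. Merely similar components can pass as shared, and reliability with few groups is uncertain, so compare neighbouring solutions.

Report group sizes, means, detection rates, shared and group-specific loadings, congruences and each group's variance explained by the joint model versus its own components. Show whether another nondetect treatment changes the conclusions, and describe poorly fitting groups separately.

Use centred log-ratios instead if proportions matter or dilution dominates, and Flury's common principal components if you need a formal test.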